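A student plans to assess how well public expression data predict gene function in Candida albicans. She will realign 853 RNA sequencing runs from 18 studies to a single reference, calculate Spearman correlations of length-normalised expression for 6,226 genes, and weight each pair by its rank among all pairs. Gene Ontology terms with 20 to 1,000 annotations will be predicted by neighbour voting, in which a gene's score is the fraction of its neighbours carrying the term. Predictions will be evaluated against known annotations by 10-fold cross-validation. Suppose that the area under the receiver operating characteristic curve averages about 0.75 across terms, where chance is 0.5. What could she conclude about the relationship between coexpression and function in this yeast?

Neighbour voting scores a gene by how much of its coexpression neighbourhood carries a term. Cross-validation hides some annotations and asks whether those genes then rank above genes without the term.

One might wonder whether well-connected, heavily annotated genes would rank highly for everything. That would be a serious concern if votes were simply summed. Here the score is a fraction, so it is divided by the gene's total connectivity, and a hub with unselective connections scores near the term's background frequency. Ranking highly requires neighbours enriched for the term. Overlapping terms can share that signal, but connectivity alone is unlikely to produce an average of 0.75.

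She could conclude that coexpressed genes in Candida albicans tend to share functions, and that public expression data predict known annotations moderately well. For an average term, a held-out gene carrying it outranks a gene without it about three times in four. That makes the network useful for prioritising candidate functions, with accuracy varying among terms.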